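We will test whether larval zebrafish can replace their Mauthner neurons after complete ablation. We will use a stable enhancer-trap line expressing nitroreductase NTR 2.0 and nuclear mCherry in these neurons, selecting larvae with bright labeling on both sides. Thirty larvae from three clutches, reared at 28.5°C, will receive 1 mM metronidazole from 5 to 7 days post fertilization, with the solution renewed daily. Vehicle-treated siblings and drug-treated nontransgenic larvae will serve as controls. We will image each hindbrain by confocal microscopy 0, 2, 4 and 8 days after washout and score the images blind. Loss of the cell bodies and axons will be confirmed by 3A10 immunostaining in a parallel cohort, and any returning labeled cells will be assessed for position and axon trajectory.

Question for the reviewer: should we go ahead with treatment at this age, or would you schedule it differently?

Mauthner neurons are born during gastrulation and drive escapes well before 5 days post fertilization. Treatment from day 5 to day 7 therefore removes differentiated cells long after their normal production has ended. A new cell appearing afterward would be hard to explain as delayed development, which makes this a useful age for testing replacement.

Earlier treatment would offer a clearer brain and perhaps more permissive progenitors, but it would move the experiment toward embryonic compensation. It would be worth accepting that ambiguity if the transgene were silent by day 5 or the drug were poorly tolerated. Selecting brightly labeled larvae makes weak expression unlikely, and NTR 2.0 is designed to work well below the roughly 10 mM metronidazole at which general toxicity becomes troublesome. I expect 1 mM for two days to be tolerated, and the treated nontransgenic larvae will show whether it is.

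A more serious risk is that these very large neurons lose fluorescence without dying and later recover, mimicking replacement. The parallel 3A10 staining addresses this by showing whether the cell bodies and axons are gone independently of the reporter. Imaging at washout and two days later should also reveal slow clearance. A neighboring neuron could switch on the enhancer trap, but the planned assessment of position and axon trajectory should distinguish it from a cell in rhombomere 4 with a crossed, descending axon.

The schedule ends at day 15, when thicker tissue or declining expression could hide a labeled cell. Vehicle-treated siblings imaged at the same ages will show whether Mauthner neurons remain detectable. Eight days should reasonably allow a new neuron to differentiate and begin extending an axon, although a negative result will describe that interval only.

I recommend going ahead with treatment from day 5 to day 7 as proposed. I am fairly confident that the timing suits the question and that the existing controls cover the main risks at this age.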